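A test that asks little of a system can be passed while a harder requirement fails. Human lung slices stored cold for four weeks look about equally alive by live/dead staining with or without iron chelators. Yet those kept with chelators recover much less metabolism on rewarming, possibly through iron depletion. Keeping a membrane intact is easier than resuming work.

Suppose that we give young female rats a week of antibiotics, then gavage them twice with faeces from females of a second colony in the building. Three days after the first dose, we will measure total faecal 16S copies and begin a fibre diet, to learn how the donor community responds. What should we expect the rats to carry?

Here too, an easy test stands in for a demanding outcome, and so can overstate success.

| Part | Lung slices | Rats |
|---|---|---|
| Easy sign | Intact membranes | Plentiful bacteria |
| Real goal | Restored metabolism | Donor community |
| Hidden failure | Intact but sluggish cells | Native regrowth or partial transfer |

Suspect a full gut with an incomplete donor community, whose response would be wrongly credited to the donors' bacteria.

The timings are known from mice and need checking in rats. In antibiotic-treated Jackson mice, load recovers in about four days even without transfer, so it cannot confirm engraftment. A Taconic community takes about a week to establish by gavage, but about a day by co-housing.

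Pilot one untreated donor per recipient, alongside gavage and antibiotics-only groups. Sequence on days one and three, then weekly, and start the diet once donor variants have largely replaced native ones. Test any reverse transfer separately, since gavage can work in only one direction and co-housing is not known to fix that.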